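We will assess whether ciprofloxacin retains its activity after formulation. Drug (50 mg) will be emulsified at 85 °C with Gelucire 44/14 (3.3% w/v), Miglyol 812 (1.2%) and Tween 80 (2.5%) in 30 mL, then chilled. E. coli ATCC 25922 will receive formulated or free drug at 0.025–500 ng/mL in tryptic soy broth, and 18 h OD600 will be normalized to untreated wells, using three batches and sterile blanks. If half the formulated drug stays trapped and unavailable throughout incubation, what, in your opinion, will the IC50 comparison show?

Ciprofloxacin must enter bacteria to inhibit gyrase and topoisomerase IV, so growth responds to the available drug concentration. If half remains trapped, the formulation needs twice the nominal dose to give the same exposure. Brief heating to 85 °C should cause little loss of this stable drug.

Could the lipids and surfactant inhibit growth themselves and hide that shift? Together they make up 7% of the preparation, or 70 mg/mL, against about 1.67 mg/mL of ciprofloxacin, a ratio of 42 to 1. Even the top dose of 500 ng/mL therefore brings only about 21 µg/mL of excipient. This strain is very sensitive, with an IC50 of roughly 5–10 ng/mL, so wells near either curve's midpoint will contain less than about 1 µg/mL of carrier. That is far too little for these mild, nonionic materials to inhibit E. coli or appreciably permeabilize its outer membrane. Tween 80 is routinely tolerated in media at around a thousand times that level. The carrier will add negligible turbidity as well.

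The formulated drug should thus give a curve of similar shape, shifted to the right and still reaching full inhibition within the tested range. Its IC50, expressed as total ciprofloxacin, will be about twice that of free drug, for example 10 versus 5 ng/mL, with the available half retaining its normal activity.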